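How much of a drug's effect belongs to its intended target?

Calcium waves travel along the funnel that drains a mouse kidney. Isradipine silences them, apparently showing that they need L-type calcium channels, yet another L-type blocker, nicardipine, leaves them running. Possibly isradipine owes part of its effect to blocking T-type channels as well.

TPEN is used to ask whether cells need zinc, but it also pulls copper from tight binding sites. Adding zinc back occupies the chelator and prevents both actions, so even a successful rescue can give zinc credit for copper's work.

Each experiment has one readout, which cannot separate two actions of its reagent.

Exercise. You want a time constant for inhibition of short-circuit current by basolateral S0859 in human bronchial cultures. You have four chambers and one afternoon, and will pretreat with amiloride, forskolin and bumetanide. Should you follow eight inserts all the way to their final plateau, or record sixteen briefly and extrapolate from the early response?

Solution. Current, like a wave or a cell's response to chelation, registers whatever the reagent affects. Bicarbonate uptake is the intended target. The counterpart of T-type channels or copper is probably a calcium-activated chloride channel: S0859 evokes a small rise that survives CFTR block and is inhibited by CaCCinh-A01. Unlike those examples, this effect opposes the intended one and fades. Brief recordings would capture the most contaminated stretch and understate early inhibition.

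Choose the long recordings, and give CFTRinh-172 beforehand to some inserts to time the transient. Fit the others after that interval, checking that a still later start gives the same time constant, since this procedure is unvalidated.

To recover earlier points, find the lowest apical CaCCinh-A01 dose that abolishes the rise, and use it only if CFTR current is preserved. Otherwise, subtract the blocked trace, provided it returns to baseline. One that settles lower contains real inhibition, so keep to the late window.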